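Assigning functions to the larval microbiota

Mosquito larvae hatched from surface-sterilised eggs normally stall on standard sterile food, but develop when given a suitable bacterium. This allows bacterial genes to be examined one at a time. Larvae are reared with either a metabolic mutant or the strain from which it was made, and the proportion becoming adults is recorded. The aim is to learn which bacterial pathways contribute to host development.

The decisive design choice is how many bacteria to add. The customary 10⁸ CFU/mL can make a useful pathway appear unnecessary, probably because broth-grown cells arrive stocked with metabolites. Greater replication only measures that compensated state more precisely. At about 10³ CFU/mL, bacteria must manufacture their biomass from the larval diet.

1. Test each mutant and parent at both densities simultaneously, using washed, plate-counted inocula, identical rations and bacteria-free controls.
2. Establish that the parent works at the lower density, raising it only as far as necessary.
3. Follow individually housed larvae daily for 14 days in about five independent replicates.
4. Plate water and fourth instars to check that mutants proliferate and colonise normally. Only then do missing adults point to a metabolic contribution.
5. Compare strains within each density in a binomial mixed model, correct for multiple testing, and complement hits.

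Declare a pathway dispensable only when the low-density confidence interval excludes a meaningful loss, stating dose and diet. Evidence for masking is limited to E. coli fatty acid degradation in Aedes aegypti on fish food, so other pathways need testing.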